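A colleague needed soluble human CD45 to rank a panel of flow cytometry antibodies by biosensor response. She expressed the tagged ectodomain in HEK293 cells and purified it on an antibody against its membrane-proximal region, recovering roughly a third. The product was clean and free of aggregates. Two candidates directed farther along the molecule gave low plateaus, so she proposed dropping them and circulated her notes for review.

Keep both candidates for now. CD45 is heavily glycosylated, and the column may have retained molecules whose glycans hinder binding far from its own site. A clean, folded product can still be an unrepresentative one. Purify portions of a single harvest by antibody and by tag, apply the same size exclusion, and rerun the whole panel at equal antigen capture. Treat no epitope as a constant for normalization. This explanation is unproven for CD45, but if the plateaus rise with tag-purified protein, the original ranking depended on the purification.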